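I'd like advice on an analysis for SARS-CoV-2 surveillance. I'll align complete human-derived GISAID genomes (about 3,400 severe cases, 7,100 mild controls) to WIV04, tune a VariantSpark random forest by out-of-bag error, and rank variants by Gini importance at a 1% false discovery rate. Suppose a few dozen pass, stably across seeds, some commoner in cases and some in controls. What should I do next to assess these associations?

Next, estimate each variant's association with severity in a model that accounts for lineage, place, time and patient characteristics, then check the survivors in independent data.

Start by grouping variants that nearly always occur together and mapping them onto a phylogeny. Fit logistic mixed models with lineage or genetic relatedness, collection month, region and submitting laboratory, plus age, sex and vaccination status where available. Report adjusted odds ratios with confidence intervals and correct for multiple testing. Look for a consistent direction within regions and periods, and inspect the sites for missing calls and known sequencing artefacts. Then test a fixed shortlist in a separate cohort, ideally with linked clinical records, since reusing the discovery data will overstate the effects.

Gini importance tells you that a variant helps separate the two groups, but gives neither a direction nor an adjusted effect size. Stability across seeds shows that the ranking is not an accident of the forest's randomness. However, SARS-CoV-2 mutations are inherited together, so a few dozen hits may represent only a handful of lineages. Those lineages circulated in populations with different immunity, treatment and reasons for sequencing, which can produce very stable associations without any effect on disease. This applies equally to variants enriched in mild controls.

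Having about twice as many controls as cases is not a reason to redo the forest. That imbalance can tilt predicted labels towards the mild class, but cases still make up about 32% of the data, and 3,400 is ample to inform the splits. Every variant is scored against the same class ratio, so rebalancing would mostly shuffle borderline ranks. Keep all your samples and put the effort into adjustment and replication. Variants that hold up through both are credible severity markers for surveillance.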